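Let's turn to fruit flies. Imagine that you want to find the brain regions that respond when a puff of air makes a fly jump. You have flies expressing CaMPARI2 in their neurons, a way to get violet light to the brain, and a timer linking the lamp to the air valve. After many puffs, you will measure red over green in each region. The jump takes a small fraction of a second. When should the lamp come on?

A CaMPARI2 image records where calcium was high while the light was on, and the best moment for that light can come well after a movement ends. We know this from acoustic escapes in zebrafish larvae. Start a 250-ms pulse 750 ms after the sound, and the hindbrain labels more strongly and evenly across animals than if you start at 250 ms. So your instinct to flash right away can cost you signal.

Can you just copy the number? Results vary from lab to lab even in fish, and a fly's signal might fade before a late pulse arrives. So you try both. Write down your regions first. In the same session, give one set of flies the early pulse and another an identical late pulse. Give a third set light that ends as the puff begins, and make sure all three jump about equally often. Divide each region's ratio by its median in that third set. Whichever onset gives you larger, more repeatable enrichment is the one you put on the timer.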